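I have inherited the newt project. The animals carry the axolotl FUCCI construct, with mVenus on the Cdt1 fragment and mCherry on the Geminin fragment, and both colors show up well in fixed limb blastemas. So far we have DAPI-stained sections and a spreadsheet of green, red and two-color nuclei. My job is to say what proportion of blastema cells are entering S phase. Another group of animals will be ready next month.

The two-color column worries me. In axolotl cells, this Cdt1 probe reappears before division, so both G1/S and G2/M look double-positive. Experience elsewhere is mixed, and newts might differ, so my first task is to film live cells through an entire cycle. That should also give me a rough idea of the timing.

If I see two overlaps, the spreadsheet column becomes "G1/S or G2/M," and next month's animals get EdU until fixation. The exposure must outlast G2 plus M without letting labeled daughters reach G1/S. A quick pulse would miss both groups, since one has yet to replicate detectably and the other has finished. I cannot assume that the 9 hours for axolotl spinal cord applies to a newt limb.

I will lengthen the exposure if mitoses lack EdU and shorten it if many green-only nuclei have it. Most red-only nuclei should be labeled.

After counting mitoses separately by their chromatin, I will call labeled double-positives G2/M and unlabeled ones G1/S. The answer is the double-positive fraction times its unlabeled share.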